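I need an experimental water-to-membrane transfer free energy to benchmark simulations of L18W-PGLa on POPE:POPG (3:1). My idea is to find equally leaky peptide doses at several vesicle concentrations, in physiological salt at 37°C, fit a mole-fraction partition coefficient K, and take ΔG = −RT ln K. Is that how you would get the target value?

Use tryptophan spectra first, checked by ultrafiltration. Leakage gives coefficients up to about eightfold higher here, shifting ΔG by up to roughly 5 kJ/mol.

Resolve free and bound bands, obtaining free peptide F by calibration against peptide in buffer. With total peptide P and lipid L, K = 55.3 M × (P − F)/(LF). Span your concentrations, since K depends non-monotonically on both.

Filter two or three compositions common to both methods, controlling for lipid-free recovery. Filtrates matching the leakage prediction would make me drop the spectral values. If they match the spectra, benchmark against that range of apparent free energies.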